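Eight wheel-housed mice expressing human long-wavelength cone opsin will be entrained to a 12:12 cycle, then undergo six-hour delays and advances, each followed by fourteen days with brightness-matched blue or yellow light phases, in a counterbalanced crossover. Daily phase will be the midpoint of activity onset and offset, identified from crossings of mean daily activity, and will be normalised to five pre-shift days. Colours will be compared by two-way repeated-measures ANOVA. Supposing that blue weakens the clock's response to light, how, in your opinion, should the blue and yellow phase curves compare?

After a shift in the lighting cycle, the clock realigns over several days, at a rate that depends on how strongly light resets it. Activity onset and offset can move at different speeds during this period, temporarily compressing or stretching the active phase. Could their midpoint then manufacture a colour effect? It simply averages the two shifts, so it cannot differ between colours unless at least one boundary does. Each mouse also receives both colours with the same marker and shift directions. Unequal movement may alter the shape of both curves, but there is no reason to expect it to reverse their order.

The blue curves should therefore approach the new phase more slowly than the yellow curves, after both delays and advances. They will start together at zero, separate most during the first several days, and converge near six hours as entrainment completes. Advances will probably take longer under either colour. With sufficient separation, the ANOVA should show a colour-by-day interaction, with blue requiring more days to reach half the shift.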